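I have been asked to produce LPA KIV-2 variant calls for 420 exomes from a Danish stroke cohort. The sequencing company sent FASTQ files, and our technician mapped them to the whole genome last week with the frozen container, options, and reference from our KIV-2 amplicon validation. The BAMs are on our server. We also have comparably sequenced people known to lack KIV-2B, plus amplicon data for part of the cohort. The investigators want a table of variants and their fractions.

Getting the extraction region right matters most here, and I can extract straight from the BAMs on our server. I would have to remap first if they had come from another alignment pipeline, because the first alignment determines which reads reach KIV-2 and later realignment cannot repair that choice. These files were made from raw reads with our own validated setup, so that concern does not apply. I will proceed as usual.

First, I will fix the interval at the strict repeat boundaries and keep multimapping reads. Taking the whole gene or adding neighboring kringles would bring in similar sequence and flood the table with false variants.

Second, I need each person's subtype. I will count LPA reads containing the short motif spanning the T allele at position 86 of KIV-3 exon 1. My cutoff is the mean plus two standard deviations of the counts in our known noncarriers. The marker is imperfect and established only in Europeans, so I will note anyone with other ancestry.

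Third, I will extract the whole repeat for people above the cutoff. For the rest, probably about a fifth, I will leave out the first-exon region of the KIV-2B unit, the third copy in transcription direction. It attracts foreign reads in noncarriers, but removing it for everyone would badly hurt the carriers' calls.

Fourth, I will realign the extracted reads to one unit and call variants down to about 1%.

Fifth, I will compare with the amplicons, separately for each subtype, using F1 = 2TP/(2TP + FP + FN), where the terms count true positives, false positives, and false negatives. I also want similar fractions for the KIV-2B variants at exon 1 positions 14, 41, and 86. Seeing them in almost everyone would suggest misassigned reads.

Then I can send the table, with a note that it cannot say which copy carries each variant.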